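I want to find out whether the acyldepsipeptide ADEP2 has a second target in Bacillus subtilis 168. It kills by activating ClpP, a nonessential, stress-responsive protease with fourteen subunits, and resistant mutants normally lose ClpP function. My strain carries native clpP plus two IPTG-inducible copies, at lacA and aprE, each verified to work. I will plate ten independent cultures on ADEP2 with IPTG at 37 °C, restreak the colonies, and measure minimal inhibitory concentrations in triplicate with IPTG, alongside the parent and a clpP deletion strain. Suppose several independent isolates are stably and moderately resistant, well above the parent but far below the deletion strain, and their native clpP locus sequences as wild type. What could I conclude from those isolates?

A raised inhibitory concentration that survives restreaking shows a heritable change, and independent cultures and triplicate measurements make noise or a single jackpot unlikely. Sequencing places that change outside native clpP. Reaching a second target from there requires that ClpP still work normally, yet two of its three gene copies remain unread.

Simple loss of one inducible copy should matter little, because two good copies would remain to kill the cell. Losing several independently would be far too rare to explain repeated isolates. That protection, however, applies only to recessive mutations.

ClpP subunits from all three genes enter the same fourteen-subunit barrels. A missense change at lacA or aprE could yield a subunit that assembles but impairs the complex. With equal expression and random mixing, the fraction of wholly normal barrels would be two-thirds to the fourteenth power, about 0.3 percent. Mixed barrels need not be completely inactive, so one such mutation could readily give stable, intermediate resistance with a wild-type native locus. By suppressing ordinary null mutants, the design enriches for this class.

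Reduced induction, increased efflux or altered handling of ClpP substrates could also give partial resistance without another target. The deletion strain provides a further constraint, because it grows at concentrations that inhibit these isolates. Any second target is evidently insufficient to stop growth in that range without ClpP, so the moderate shift most likely reflects weakened ClpP-mediated killing.

These isolates would therefore not demonstrate a second target, or even resistance arising outside the clpP genes. That limit is firm, while an interfering subunit from an added copy is a leading but unproven explanation. Both inducible cassettes, including their control regions, should be sequenced in every isolate, and each should be moved separately into the unselected parent to see whether resistance follows it. Only isolates cleared by both checks would merit mapping elsewhere, and even they would begin as candidates for modifying ClpP action or drug access.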